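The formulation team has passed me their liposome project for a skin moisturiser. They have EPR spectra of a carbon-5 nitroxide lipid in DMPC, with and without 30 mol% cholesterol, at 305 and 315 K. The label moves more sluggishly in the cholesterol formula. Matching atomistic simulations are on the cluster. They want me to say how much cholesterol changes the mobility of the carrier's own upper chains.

The usual move would be to quote the label's slowdown as the lipid's, but that can greatly exaggerate cholesterol's effect. In simulated fluid DPPC, a carbon-5 nitroxide slows roughly twofold while the native segment gains order and keeps about the same effective time. A cone model with a fixed diffusion coefficient errs the other way, predicting faster relaxation because it omits the slower diffusion that offsets confinement. I therefore need order and time separately.

First, I will define comparable unit axes. The label's is the normalised cross product of its two N–C bonds. The lipid's comes from crossing the two C–H bonds at sn-2 carbon 5. One C–H bond alone would report a different motion.

Second, I will calculate C(t) = ⟨P2(u(0)·u(t))⟩ for each axis u, averaged over molecules and time origins, with P2(x) = (3x² − 1)/2.

Third, I will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². That gives the order parameter S and the effective time wτ1 + (1 − w)τ2. Any curve that has not flattened needs a longer run.

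Fourth, I will compare label and lipid for each formula at each temperature. Their order may agree well even when their times differ severalfold. A time conversion factor from the plain liposomes cannot be carried over to those with cholesterol.

Fifth, I will predict EPR spectra from the trajectories, adding probes until the line shape settles, and compare them with the team's measurements. That validates only the label, so I will request NMR relaxation data for the lipid.

My expectation rests on one lipid, force field and cholesterol fraction, and results elsewhere are mixed. It does not cover gel phases or chain-end and cholestane labels. Whether DMPC follows it is something my fits and the NMR must establish.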